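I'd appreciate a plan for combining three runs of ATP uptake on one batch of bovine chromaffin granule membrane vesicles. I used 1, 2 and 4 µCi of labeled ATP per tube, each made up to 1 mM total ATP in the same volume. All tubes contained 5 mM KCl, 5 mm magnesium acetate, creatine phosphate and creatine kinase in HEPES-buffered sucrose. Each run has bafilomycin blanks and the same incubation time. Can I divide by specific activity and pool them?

Yes, the usual conversion is right. Runs become hard to compare when their ATP concentrations differ, because the chloride optimum rises with ATP and must be found again. A buffer left above the new optimum can then suppress uptake despite a largely preserved membrane potential. Your total ATP was 1 mM throughout, however. Only the labeled fraction changed, so all three runs sit at the same place on the chloride curve. Your recipe also has no added sulfate, inorganic phosphate or phosphoenolpyruvate, which would inhibit transport.

Start by counting a known volume of each reaction mixture to obtain counts per nanomole, remembering that 1 µL contains 1 nmol of ATP. Subtract each run's own bafilomycin blank from its sample counts. Divide the difference by that run's counts per nanomole, and then by the milligrams of protein per sample.

Net counts should scale with the label added, while uptake per milligram should agree within ordinary scatter. Average the three run means and report them as technical repeats of one preparation. Your buffer can stay as it is.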